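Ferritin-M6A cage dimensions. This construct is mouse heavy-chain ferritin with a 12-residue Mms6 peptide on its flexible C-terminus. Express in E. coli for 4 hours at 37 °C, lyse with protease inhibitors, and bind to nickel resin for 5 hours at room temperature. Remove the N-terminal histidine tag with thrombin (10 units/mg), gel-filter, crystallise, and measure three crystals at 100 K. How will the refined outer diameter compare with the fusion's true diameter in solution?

The refined outer diameter should closely match the solution value, at about 12 nm. Heavy-chain ferritin forms a rigid shell of 24 subunits, with dimensions set by the packing of their helical bundles. Crystal contacts barely deform it, and cooling to 100 K should shrink it by roughly 1% or less, around 0.1 nm.

The possible complication is loss of M6A. A flexible tail could be clipped during expression, the five hours on resin at room temperature, or the thrombin digest, leaving crystals of essentially plain ferritin. Gel filtration would not reveal this, and missing density would not distinguish a cleaved peptide from a disordered one.

For that to change the diameter, though, the peptide would have to either project outside the cage or alter the shell. Ferritin's C-termini point into the cavity, which is about 8 nm across and holds roughly 270 nm³. Twenty-four copies of a 12-residue peptide amount to roughly 35 kDa, or 40 to 45 nm³. That is about a sixth of the available space, so there is little reason for the tails to be forced outward or to swell the cage. Once assembled, the shell also shields them, since thrombin and bacterial proteases are far too large to pass through its channels. Cleavage is therefore unlikely, and even if some occurred before assembly, the same helices would still define the outer surface.

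The expectation stands: the crystal structure will give the fusion's outer diameter as about 12 nm, within a few tenths of a nanometre of its true size in solution, whether or not M6A is visible in the map. Report the mean and spread for the three crystals, using the same definition of the outer surface for each.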